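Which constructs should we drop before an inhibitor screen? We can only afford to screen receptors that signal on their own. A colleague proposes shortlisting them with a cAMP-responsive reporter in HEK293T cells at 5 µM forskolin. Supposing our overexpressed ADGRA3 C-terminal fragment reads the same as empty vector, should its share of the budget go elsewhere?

You would be discarding an active construct. In exactly those conditions, the fragment's Gs-driven increase and Gi/o-driven decrease nearly cancel.

Before cutting any flat receptor, titrate its DNA at 0, 5 and 50 µM forskolin, each with and without pertussis toxin S1 to uncouple Gi/o. Normalize to equally treated empty vector. If the effect switches sign or the toxin reveals an increase, confirm the concealed activity by comparing Gs knockout and parental cells at 5 µM.

Keep the fragment, and screen its stimulatory activity without forskolin, where it raises the signal.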